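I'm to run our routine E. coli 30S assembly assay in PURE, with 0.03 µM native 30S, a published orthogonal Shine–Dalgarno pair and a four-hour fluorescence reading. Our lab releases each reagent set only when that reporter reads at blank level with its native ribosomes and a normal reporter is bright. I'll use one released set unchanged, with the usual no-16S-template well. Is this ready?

Two kinds of ribosome share a tube, and I'm assigning all the light to one. That goes wrong when the more active kind also reads the reporter, inflating or hiding the weaker kind's contribution. Labs report anything from no detectable leak to about 10% of normal expression, so publication alone wouldn't reassure me. It takes a local check.

But our release rule is that check, on this very reporter, mixture and ribosome stock. Complementing both the standard strong Shine–Dalgarno sequence and its 16S partner is an option for a leaky pair, and I have no leak to cure. Nor does it matter if the new subunits read other messages, since only the native ones need to be selective. I'll keep the published pair and run the assay as written.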